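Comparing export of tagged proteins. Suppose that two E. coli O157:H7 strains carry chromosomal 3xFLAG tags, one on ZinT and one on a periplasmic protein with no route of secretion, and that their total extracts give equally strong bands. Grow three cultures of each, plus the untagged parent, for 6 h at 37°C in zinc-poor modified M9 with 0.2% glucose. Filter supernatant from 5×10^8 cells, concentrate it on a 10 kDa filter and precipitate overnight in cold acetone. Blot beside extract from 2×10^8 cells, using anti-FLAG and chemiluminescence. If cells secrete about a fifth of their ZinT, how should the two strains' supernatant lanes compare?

The ZinT supernatant lane should show a clear band, roughly half as strong as its extract lane or a little more, while the periplasmic control's supernatant should be blank or very faint.

A fifth of the ZinT from 5×10^8 cells equals the entire content of 1×10^8 cells, set against extract from 2×10^8. Tagged ZinT, at roughly 25 kDa, is retained by the filter, although handling losses will weaken the band somewhat. The untagged parent should show nothing at that position.

Could zinc starvation lyse enough cells to imitate secretion? About a fifth of the culture would have to burst, which is implausible after 6 h in glucose medium for cells with intact zinc uptake. Lysis of even 1% would give a band only about a fortieth as strong as the extract. Both strains also share the medium and express their tags equally, so lysis or periplasmic leakage would release the control protein too. A strong ZinT band beside a nearly empty control lane in all three cultures therefore indicates selective export.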